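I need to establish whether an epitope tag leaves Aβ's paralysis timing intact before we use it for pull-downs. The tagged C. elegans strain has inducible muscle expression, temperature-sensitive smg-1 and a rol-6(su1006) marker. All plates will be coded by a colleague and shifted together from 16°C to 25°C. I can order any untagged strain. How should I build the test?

The obvious worry is that I'll score the result I hope for, but coded plates take care of that. Less obvious is that ordering a strain also means accepting its selection marker. An accessory like that can move the endpoint, creating or cancelling a difference between constructs.

With inducible muscle Aβ, Rollers are known to paralyze later than intestinal GFP strains with the same construct, though nobody knows why. Against a GFP reference, a harmless tag could seem to weaken Aβ, and we would discard a good tool.

The untagged reference must therefore be a Roller too, with wild-type Aβ and the same smg-1 background. I'll shift synchronized third-stage larvae, pilot the onset, and then score every two hours, using three populations totaling over 100 worms per strain. In each of at least three runs, I'll take the difference in time to 50% paralysis between the two Roller strains.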